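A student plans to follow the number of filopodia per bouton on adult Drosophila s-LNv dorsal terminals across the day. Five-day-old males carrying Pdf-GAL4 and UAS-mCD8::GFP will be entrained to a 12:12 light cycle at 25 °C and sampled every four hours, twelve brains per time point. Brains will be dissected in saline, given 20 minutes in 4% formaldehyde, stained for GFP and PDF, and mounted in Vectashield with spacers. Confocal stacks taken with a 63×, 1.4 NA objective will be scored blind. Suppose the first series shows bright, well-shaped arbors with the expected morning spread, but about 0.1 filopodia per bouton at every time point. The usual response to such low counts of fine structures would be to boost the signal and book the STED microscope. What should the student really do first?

The arbors are bright and show the morning spread, so the driver, staining and entrainment seem to work. That tells me the large branches survived, but little about the thinnest protrusions.

Would the microscope miss them? A filopodium narrower than the diffraction limit still appears as a line if it carries enough label, and a 1.4 NA objective should show micron-long protrusions from a bright membrane-labelled arbor. STED could separate very short or crowded ones, but it cannot recover any lost before imaging. Blind scoring guards against bias, and four-hour sampling could miss a brief peak but wouldn't itself remove filopodia.

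So I go back to the brain as it leaves the head. In saline, dynamic actin protrusions could retract during dissection or waiting. Formaldehyde then penetrates and crosslinks over minutes, during which filopodia can withdraw, bead or break, and it stabilises membranes poorly against any detergent used for staining. Mounting comes last, and the spacers make crushing unlikely. Loss during fixation and staining could therefore leave handsome arbors with uniformly low counts, flattening any rhythm. That is only a risk, since 0.1 per bouton might also be the true adult value, and the fixed series can't distinguish the two.

The membrane GFP lets me look before fixation. If protrusions are present live and then vanish, preservation needs changing or the time course should be done live. If they are equally scarce in promptly imaged brains, the low count becomes more credible.

I'm unsure which result will emerge, but confident about the order. Before boosting signal or booking STED, the student should image a few freshly dissected brains live at a morning and an evening time point, then fix and stain them as usual and recount the same terminals with the same water-immersion objective.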